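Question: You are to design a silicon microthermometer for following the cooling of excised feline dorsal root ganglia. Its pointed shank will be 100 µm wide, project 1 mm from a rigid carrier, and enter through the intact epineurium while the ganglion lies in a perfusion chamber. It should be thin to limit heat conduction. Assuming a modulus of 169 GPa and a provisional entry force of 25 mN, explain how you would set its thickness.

Model answer: The design rewards slenderness, yet one of the column's two supports is just a bulging surface that can move. A support adds buckling strength only so far as it resists sideways motion. Where that resistance varies unpredictably, the weakest case governs reliability.

The doubtful support here is the ganglion, which probably lets the tip slide or shifts along with it. Crediting it as a pin (K = 0.7) gives an attractive thickness of just under 10 µm, but that shank could bow at about 3 mN, leaving the thermometer outside the tissue.

I would take the shank as fixed at the base and free at the tip (K = 2), despite its point. Setting π²EI/(KL)² equal to the entry force, with I = wt³/12, gives about 19 µm, twice as thick and eight times as stiff. This is the baseline and contains no reserve. I would measure the entry force for that section with a shank too short to buckle, recalculate, and then allow for scatter and manufacturing tolerance. If the force remained 25 mN, a twofold load margin would need a little over 24 µm. Should that conduct too much heat, I would consider a ribbed T-section of smaller area, again sized with K = 2.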